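A number built from parts that behave differently can hide what any one part does.

When people learn to steer a cursor, their early errors mostly reflect unfamiliar controls, while later ones reflect steady performance. Fitting all trials together lets the large early errors drag down the estimated rate of correction.

A crawling nematode bends both to undulate and to turn. One motion tends to strengthen as the other weakens, so total bending can miss a real change in behaviour. In both cases, the parts must be examined apart.

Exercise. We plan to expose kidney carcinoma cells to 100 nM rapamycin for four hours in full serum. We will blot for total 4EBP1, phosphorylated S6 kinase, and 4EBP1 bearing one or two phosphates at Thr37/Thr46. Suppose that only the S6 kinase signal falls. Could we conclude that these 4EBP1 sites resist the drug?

Solution. The phospho-4EBP1 band, like the whole session, is a mixture. Its double and single forms can trade places as the worm's motions do, since a molecule losing one phosphate remains detectable. Strong inhibition could therefore look like none.

The blot would show that the drug reached its pathway, but would not establish resistance at these sites. Repeat with light-labelled controls and heavy-labelled treated cells. Mix equal protein, digest, and capture the peptide spanning both sites with the same antibody. The forms lie 79.97 Da apart by mass spectrometry. Calculate each one's heavy/light ratio and divide by the change in total 4EBP1.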